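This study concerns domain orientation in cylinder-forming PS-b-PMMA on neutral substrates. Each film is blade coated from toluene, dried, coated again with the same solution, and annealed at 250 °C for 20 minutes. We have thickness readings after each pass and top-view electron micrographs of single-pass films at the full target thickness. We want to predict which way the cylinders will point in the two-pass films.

The prediction will rest on the individual coats. A thick single-pass film may mislead us, because each coat apparently microphase-separates before the boundary between them heals. The new domains slow mixing, so an early orientation can outlast the anneal.

1. We will confirm that thicknesses are roughly additive. If recoating substantially dissolves the first layer, we expect a weaker layering effect.
2. We will anneal a film as thin as one coat and determine its orientation. If its cylinders are vertical, we will predict that both layers order vertically, register, and fuse.
3. We will quench two-pass films and equally thick single-pass controls below the glass transition after about 5, 60, 300 and 1200 seconds. Differences that vanish will count as transient, while lasting ones will suggest kinetic trapping.
4. We will infiltrate the PMMA with metal oxide, remove the polymer, and score orientation and continuity in cross-section. A missing seam will not count as evidence that layering had no effect.

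Separate early ordering is inferred, and a buried boundary differs from a free surface, so each polymer will get its own test.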